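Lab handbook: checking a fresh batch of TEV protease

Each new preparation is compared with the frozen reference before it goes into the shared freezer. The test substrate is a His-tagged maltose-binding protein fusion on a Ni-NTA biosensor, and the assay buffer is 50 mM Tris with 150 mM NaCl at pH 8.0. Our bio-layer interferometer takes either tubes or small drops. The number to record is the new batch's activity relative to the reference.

The usual approach is to run the assay in 250 µL tubes, and its flaw is that any substrate slipping off the sensor counts as cleavage. That matters near pH 5.5, where acid weakens tag binding and the final wash and digestion should move to 4 µL drops. At pH 8.0 the tag holds well, so use tubes as usual.

1. Record a 30-second baseline in assay buffer to establish zero.
2. Load every sensor to the same saturating signal, because rate depends on loading.
3. Wash for 60 seconds to clear excess protein, then for 30 seconds in fresh buffer to see the starting trace.
4. Transfer to protease diluted in that buffer, which avoids a buffer jump. Use a concentration where rate is proportional to enzyme.
5. Fit the linear portion from about 2 to 10 seconds, before substrate runs low.
6. Calculate −Δsignal/Δtime and subtract a buffer-only tube blank to allow for ordinary drift.
7. Divide by the reference rate at the same enzyme concentration, which gives relative activity.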